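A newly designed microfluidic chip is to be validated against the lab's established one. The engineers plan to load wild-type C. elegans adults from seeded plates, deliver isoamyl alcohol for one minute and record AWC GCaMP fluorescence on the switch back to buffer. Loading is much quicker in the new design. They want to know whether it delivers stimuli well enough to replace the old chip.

A peak requires both a chip that removes the odor and a neuron ready to respond. Adults coming directly from food show no evident rise after this pulse, while adults previously kept without food do. A flat trace from a fed worm therefore cannot convict the chip.

Now consider each animal's history at the moment of recording:

Time off food = time on an unseeded plate + loading time + wait in the chip.

Quicker loading shortens this sum. With no plate interval, the new chip tests more recently fed worms, and could look worse despite perfect flow. It follows that the sum must be long enough for responses, and equal between devices.

The feeding effect is not uniform across laboratories, so establish it in the old chip first, using about ten fed and ten food-deprived adults in one session. If deprivation helps, try several durations and select a dependable total. Then adjust the plate interval to reach that total in each device, and accept the new chip if its responses are comparable in size, timing and reliability.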